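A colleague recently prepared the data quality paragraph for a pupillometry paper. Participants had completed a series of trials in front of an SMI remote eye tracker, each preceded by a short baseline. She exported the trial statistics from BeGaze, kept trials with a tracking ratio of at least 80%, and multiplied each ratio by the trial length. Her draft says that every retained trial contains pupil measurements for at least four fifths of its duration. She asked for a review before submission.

The draft's guarantee does not follow from the cutoff. Time that SMI classifies as blinking takes nothing off the tracking ratio, and the classifier seems to accept blinks of any length. When the tracker loses an eye for many seconds, the whole stretch can become one blink. Even a trial scoring 98% can be missing more than a third of that eye's data, so raising the cutoff would not rescue the claim.

She can keep her screen as a first pass, but she needs to rebuild the paragraph from each eye's raw timestamps, pupil diameters and event labels.

The essential repair is a direct count in the analyzed eye, made before any smoothing or gap filling. A sample is valid when its diameter is above zero and it carries no blink label. Valid samples divided by sampling rate give measured seconds, and measured seconds divided by full trial length give coverage. She should also find each trial's longest blink. Rejecting trials with one beyond 5,000 ms still tolerates brief eye rubbing, while checking coverage catches repeated smaller losses.

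Baselines need their own tighter test, because every corrected value depends on them. For two seconds at 250 Hz, a reasonable start is 200 or more valid samples and no blink beyond 500 ms. Next she should cut 100 ms before and after each blink, complete her other cleaning, and count again for usable seconds.

The revised paragraph should give the median and minimum of both durations among retained trials, plus the number each rule removed. She may lose a sizable share.

How large the discrepancy typically is remains unknown, so she should tune the limits to her own blink and coverage distributions and graph coverage against the ratio. Where they diverge, viewing both eyes' labeled traces will help separate brief, shared blinks from prolonged or one-sided loss.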